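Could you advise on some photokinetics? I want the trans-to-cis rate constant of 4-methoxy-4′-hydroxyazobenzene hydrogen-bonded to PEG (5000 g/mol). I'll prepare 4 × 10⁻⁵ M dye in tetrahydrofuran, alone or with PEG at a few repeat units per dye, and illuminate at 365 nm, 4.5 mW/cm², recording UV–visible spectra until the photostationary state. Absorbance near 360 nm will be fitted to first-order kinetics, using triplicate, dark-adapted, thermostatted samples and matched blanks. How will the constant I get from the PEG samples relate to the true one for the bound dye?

Follow the dye from the moment it dissolves. Its phenolic OH needs an acceptor, and you are offering it two very similar ones: the ether oxygens of PEG and those of THF. A few repeat units per dye gives roughly 1 to 2 × 10⁻⁴ M PEG oxygen, whereas THF is about 12 M and is at least as good an acceptor. The solvent wins by roughly 100,000 to one. Even granting PEG a hundredfold advantage, only about 0.1% of the dye would be bound, and a dye with one donor group has no cooperative binding to rescue it. A complex prepared beforehand would also dissociate on dilution.

Next comes illumination. Bound and THF-solvated dye absorb at nearly the same wavelengths, so both are excited and both contribute to the 360 nm signal in proportion to their abundance. Your blank removes solvent and polymer absorbance, but leaves all the unbound dye. The trace will therefore look clean while containing essentially nothing from the complex.

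Finally, the cis isomer returns to trans both photochemically and thermally, the latter sometimes quickly for hydroxyazobenzenes. Your fitted constant is the sum of the forward and return rates at that light intensity. Dark recovery and the photostationary cis fraction let you separate these, but that correction cannot recover a missing population.

The constant from your PEG samples will be that of THF-solvated dye, matching the dye-only samples within error, and will tell you nothing about the bound dye. To measure that, use a poorly competing solvent such as dry toluene and titrate in a large excess of PEG, probably tenths of a molar in repeat units if solubility allows. Establish the bound fraction independently from the OH stretch or NMR shift, then extrapolate the rate to full binding. A dye-doped PEG film is an alternative, although it adds matrix effects.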